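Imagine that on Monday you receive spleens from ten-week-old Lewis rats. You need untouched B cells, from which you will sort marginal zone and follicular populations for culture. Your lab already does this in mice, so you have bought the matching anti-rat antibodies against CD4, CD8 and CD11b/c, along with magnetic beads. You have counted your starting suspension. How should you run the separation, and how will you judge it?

First, put the anti-CD4 back in the fridge. In the rat, unlike the mouse, most marginal zone B cells have CD4 on their surface, and nearly half stain about as brightly as CD4 T cells. The magnet takes whatever you label. You could lose half or more of that subset, and the survivors would be skewed toward low CD4. Follicular cells would flow through, so your B-cell purity could still look excellent.

Pull out the T cells with anti-CD3 or anti-TCRαβ, and keep CD11b/c for myeloid cells. At the sorter, select on positive B-cell markers and leave CD4 out of the dump channel too. Your marginal zone cells are CD45RA-positive and HIS57-bright.

Before committing a spleen, try each depletion antibody on unseparated cells, and discard any that stains either subset you want. Afterward, divide the absolute number recovered by the number loaded, separately for each subset. If marginal zone recovery falls far below follicular recovery, you have selective loss. Please do that arithmetic, because the loss I described is predicted from staining and has not been measured directly.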